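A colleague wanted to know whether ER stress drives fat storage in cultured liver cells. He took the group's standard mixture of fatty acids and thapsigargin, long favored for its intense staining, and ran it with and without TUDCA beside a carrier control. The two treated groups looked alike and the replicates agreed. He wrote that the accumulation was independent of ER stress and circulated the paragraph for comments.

Repeat the comparison across several palmitate concentrations before keeping that sentence. A mixture built for maximal steatosis can mask a chaperone's effect completely, and carrier wells cannot show how much lipid thapsigargin adds. Try 0, 50, 100 and 200 µM over a constant 25 µM oleate, each with its own fatty-acid-only control. Subtract that control from the thapsigargin value, then ask what fraction of the difference TUDCA removes. The useful range needs establishing in these cells, so base the conclusion on independent repeats at the lowest load giving a clear difference.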